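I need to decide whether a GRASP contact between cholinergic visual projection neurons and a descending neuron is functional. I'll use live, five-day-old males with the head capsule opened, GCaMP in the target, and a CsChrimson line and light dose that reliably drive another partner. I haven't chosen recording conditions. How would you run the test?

Weak stimulation is the usual fear, but your other partner shows that the light does its job. I would think more about testing one link while the surrounding network is running. Other links can push the output down as hard as yours pushes it up, leaving nothing to measure. For your descending neuron, that means inhibition could flatten the calcium signal through one pulse pattern after another, and you would write off a working connection.

Plan two stages. First image the dendrites at the contact in carbogenated saline, giving four 5 s trains of 10 ms red pulses at 40 Hz, 20 s apart. If nothing appears, bathe for 15 minutes in 150 µM picrotoxin and 50 µM CGP54626 and repeat under the drugs, also trying picrotoxin at 300 µM. Disinhibited cells become active unprompted, so treat no-retinal males identically, and accept only responses that follow the light and are missing from those controls.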